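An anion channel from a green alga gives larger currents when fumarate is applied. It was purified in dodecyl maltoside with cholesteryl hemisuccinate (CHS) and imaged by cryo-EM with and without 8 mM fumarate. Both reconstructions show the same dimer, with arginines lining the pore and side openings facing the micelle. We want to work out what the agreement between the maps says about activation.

The usual reading is that fumarate cannot act without voltage, but this assumes that the control's binding site was empty. Consider what reaches the grid.

CHS is a sterol carrying a succinate group. The sterol can sit in a side opening while its carboxylate engages the arginines meant for fumarate. For simple competition:

Fumarate occupancy = (F/Kf) / (1 + F/Kf + C/Kc)

Here F and C are the fumarate and CHS levels that the protein experiences, and Kf and Kc are their dissociation constants. Because CHS accumulates in the micelle, C/Kc can dominate even with millimolar fumarate. Both samples then hold CHS, which may trap a lipid-plugged state, and their maps match.

The procedure follows from this.

1. Look for sterol density reaching the arginines. Fumarate elsewhere in the pore does not rule out competition.
2. Make C zero, which matters most. Repurify without CHS from extraction onward, holding everything else constant.
3. Image with and without fumarate, so that its effect can be separated from that of removing CHS.
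4. Since averaging blurs asymmetric lipids, classify all datasets equally on the pore and side openings, without symmetry. Compare contents and side chains, as backbones may barely move.
5. Assign leftover densities. Chains of 16–18 carbons suggest phospholipid. Lipid extraction and tandem mass spectrometry can confirm presence, though not location.
6. Calculate pore radii with and without lipids to tell a plug from a protein constriction. Bare chloride requires about 1.8 Å.
7. Test contacts by mutagenesis and patch clamp, and conduction by simulation under voltage.

This competition is inferred from overlapping sites in a single channel, so your new maps must decide whether it applies. Meanwhile, report only that no change was detected with CHS present. If omitting it alters nothing, turn to bilayers and voltage.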